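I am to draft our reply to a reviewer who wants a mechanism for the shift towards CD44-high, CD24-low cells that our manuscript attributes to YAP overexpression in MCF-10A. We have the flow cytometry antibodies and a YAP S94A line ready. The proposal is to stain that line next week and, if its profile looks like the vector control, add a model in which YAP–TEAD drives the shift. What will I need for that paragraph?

My model would rest entirely on S94A identifying the partner, and it cannot do that. It also associates less with serum response factor. In these same cells it fails to induce IL6 or mammospheres, while TEAD depletion with wild-type YAP raises both. A vector-like plot would tell me only that the mutated region is needed.

So I need to take TEAD down and leave YAP wild-type. I will put control shRNA, or shRNA against TEAD1, TEAD3 and TEAD4 together, into our YAP line and check that CYR61 and ANKRD1 drop. The vector line gets both shRNAs too, since TEAD does things without YAP and the starting profile might move. I will stain all four together and compare the CD44-high, CD24-low fraction with and without YAP for each shRNA.

I should not assume these markers will follow the spheres, so the paragraph waits for those plots. If knockdown removes the shift, I will tell the reviewer that it requires TEAD. If the shift persists, I will report both results and take TEAD out of the model.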